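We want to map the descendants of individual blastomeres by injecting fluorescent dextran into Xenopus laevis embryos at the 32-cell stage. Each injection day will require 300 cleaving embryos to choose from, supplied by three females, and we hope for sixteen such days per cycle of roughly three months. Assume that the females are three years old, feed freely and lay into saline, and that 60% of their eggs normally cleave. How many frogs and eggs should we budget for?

The usual calculation allows one clutch per female per cycle, so sixteen days × three clutches requires 48 frogs. Its flaw is the assumption that an early repeat gives few eggs. A rested female re-induced after seven days lays about as many as before.

Let N be the number of females and E the eggs per clutch. One induction supplies NE eggs, and two supply approximately 2NE, while adding only a week to the cycle. Thus 24 frogs can provide the 48 clutches.

Next, obtaining C cleaving embryos requires C/p eggs, where p is the proportion cleaving. First clutches need 300/0.6 = 500 eggs. In second clutches, p averages about two-thirds as much, giving 300/0.4 = 750. That factor is provisional, because chance or differences in day and sperm could produce the drop, and second clutches are not clearly worse than those of females induced once per cycle.

1. Obtain ethical approval for the extra procedure. Corticosterone secretion rises by about half after the first ovulation and roughly doubles after the second, regaining baseline by the next cycle.
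2. Give 500 U hCG and collect the eggs in saline.
3. Repeat the dose seven days later, then rest the female for three months.
4. Stagger the groups so that several re-induced and rested females lay together. Keep their clutches separate, use the same sperm, and compare counts and cleavage over several sessions.
5. If second clutches cleave poorly, inseminate about 750 eggs from several females, score early and fertilise more if necessary. Nobody can yet promise that this closes the gap.
6. If the groups match, drop the margin. If second clutches are consistently worse, use your own ratio or try a longer interval.

Since fate mapping relies on later development, where any effect is undetermined, also follow uninjected siblings. Budget for 24 females induced twice, with 750 eggs available on repeat days.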